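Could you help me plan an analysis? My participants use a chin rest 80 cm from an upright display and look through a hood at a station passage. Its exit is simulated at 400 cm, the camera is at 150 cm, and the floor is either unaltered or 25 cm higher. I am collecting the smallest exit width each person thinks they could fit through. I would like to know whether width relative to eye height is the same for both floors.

Measure where each participant sees their eye level in both passages. It may be far from the vanishing point and shift upward with the floor, so using 150 and 125 cm alone could mimic a scaling failure.

After the judgments, keep the chin rest and hood in place and average eight eye-level line adjustments per passage, half beginning high and half low. Multiply the screen distance from that exit's base to the average by five (400/80). Divide the person's critical width by this height. Compare floors within participants, publishing this ratio alongside the geometric one, as the evidence favouring it is slight.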